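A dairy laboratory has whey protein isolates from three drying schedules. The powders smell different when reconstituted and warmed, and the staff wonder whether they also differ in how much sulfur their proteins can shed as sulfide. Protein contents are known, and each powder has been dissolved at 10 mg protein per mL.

Any signal depends on sulfide being released, retained and detected, so the recipe follows from those three requirements.

Release takes only alkali, heat and time. Adding ascorbate to help is unnecessary, and with albumin in NaOH at 80 °C it cuts the yield severely. Hence, mix 50 µL of sample with 100 µL of 0.4 M trisodium phosphate and 50 µL of 0.5 M SDS, without reductant.

Retention requires a trap from the outset. Include 15 µL of 10% zinc acetate, then shake sealed for 45 minutes at 95 °C. Pellet at 8,000 g for 2.5 minutes and rinse three times with PBS.

Detection requires conversion to methylene blue. Incubate the pellet for 30 minutes with 200 µL water plus 50 µL of 4 M HCl containing 70 mM N,N-dimethyl-p-phenylenediamine and 40 mM ferric chloride.

With identically handled sulfide standards, alkali-labile sulfur in µmol/g equals (A663 − blank)/(slope per nmol × mg protein). This includes sulfur from disulfides. Whey may behave differently from albumin, so check a heating time course and an albumin spike.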